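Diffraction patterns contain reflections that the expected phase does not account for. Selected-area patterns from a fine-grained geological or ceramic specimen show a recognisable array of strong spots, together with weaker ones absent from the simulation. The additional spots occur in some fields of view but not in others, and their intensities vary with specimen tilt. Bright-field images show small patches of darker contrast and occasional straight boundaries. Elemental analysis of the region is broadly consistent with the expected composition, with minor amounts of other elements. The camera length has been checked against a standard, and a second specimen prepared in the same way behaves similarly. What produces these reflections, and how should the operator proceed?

The likeliest source is a second crystal within the aperture, either an inclusion or a twin, often with double diffraction adding spots. First form a dark-field image from an extra reflection and see what lights up.

- Bright patches suggest precipitates or overlapping grains. Identify them by nanobeam diffraction and EDS.
- Straight-sided domains suggest twins. Index them as the same phase in a second orientation.
- If the whole grain lights up, suspect double diffraction into forbidden positions. Tilt about the row containing the spot, which should then vanish.
- Spots persisting at simple fractional positions suggest ordering, so simulate a supercell.

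Record a neighbouring clear area at the same tilt for comparison. If ambiguity remains, try a thinner region, another zone axis or precession.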